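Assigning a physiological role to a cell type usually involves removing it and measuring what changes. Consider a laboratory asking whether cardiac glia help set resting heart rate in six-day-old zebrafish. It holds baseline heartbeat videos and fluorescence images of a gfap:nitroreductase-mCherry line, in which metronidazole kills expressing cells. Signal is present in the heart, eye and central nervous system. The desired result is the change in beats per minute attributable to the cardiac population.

That attribution depends chiefly on how the drug is delivered. Immersion exposes central and cardiac glia together, and injury to either could alter heart rate. Caudal vein injection can deplete the cardiac population with no detectable retinal loss.

The likely, though unmeasured, reason is that the heart receives the bolus first. Whole-body dilution can thus understate cardiac exposure, while nervous tissue may receive too little drug despite being permeable to it.

Inject drug or matched vehicle during days 3 to 5, piloting dose and frequency. At day 6, calculate fractional loss in heart and retina as 1 − treated mean / vehicle mean from background-corrected fluorescence. Choose the lowest exposure that depletes the heart, and reduce it if both organs dim.

Sparing rests on limited evidence and needs checking. Estimate group size as 16 × (standard deviation / smallest important difference)², require the retinal confidence interval to exclude unacceptable loss, and examine the brain directly.

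Finally, subtract the vehicle group's mean heart rate from the treated group's. A similar shift after separately controlled laser ablation of the same cells argues against drug toxicity or brain injury.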